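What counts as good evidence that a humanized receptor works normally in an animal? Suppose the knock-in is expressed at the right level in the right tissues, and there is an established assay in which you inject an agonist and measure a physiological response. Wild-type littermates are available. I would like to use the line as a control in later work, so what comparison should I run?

Compare the genotypes at two doses of an agonist the host naturally makes, with one near the lowest that reliably works in wild-type littermates. Find that dose with a pilot in three- to fivefold steps. Then run vehicle, the low dose, and about five times more, normalize to individual baselines, and test the genotype-by-dose interaction.

Established protocols favor doses that give large effects, and these can push normal and weakened receptors to the same plateau. The useful window can be narrow. For human MC4R in mice, intracerebroventricular α-MSH may expose a defect at around 40 pmol and miss it at 200 pmol, well below customary nanomole doses. That estimate has little replication behind it, and each receptor needs its own pilot.

If the higher dose overcomes a deficit seen at the lower one, sensitivity is reduced. If the knock-ins respond to neither, check trafficking and try a potent synthetic agonist. Move the low dose up when littermates fail to respond. When both doses give maximal responses in both genotypes, move it down before calling the line normal.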